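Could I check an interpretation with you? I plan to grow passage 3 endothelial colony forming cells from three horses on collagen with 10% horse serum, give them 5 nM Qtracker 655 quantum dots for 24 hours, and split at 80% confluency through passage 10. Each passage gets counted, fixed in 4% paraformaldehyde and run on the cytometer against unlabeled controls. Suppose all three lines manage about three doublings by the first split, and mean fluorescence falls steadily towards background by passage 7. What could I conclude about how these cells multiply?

The obvious reading is that the cells keep dividing and share the dots among their daughters. Could they simply be expelling or quenching the label? That would also dim them, but you have counts as an independent measure. Three doublings should leave roughly an eighth of the starting signal, and if that pace continues, four passages give a dilution of roughly 4,000-fold, enough to approach background without any other loss. So the reading holds: all three lines proliferate, expanding about eightfold by the first split, and the fading fits dilution by division. Take growth rates from your counts, as population averages, since mean fluorescence doesn't say whether every cell divides equally.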